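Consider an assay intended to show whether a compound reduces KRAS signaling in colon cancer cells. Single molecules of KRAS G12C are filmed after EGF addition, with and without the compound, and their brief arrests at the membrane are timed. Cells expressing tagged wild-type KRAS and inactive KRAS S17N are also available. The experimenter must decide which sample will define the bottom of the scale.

Use serum-starved or receptor-inhibited wild-type KRAS as the low reference. Although S17N seems the natural choice, arrests report attachment to slow partners on either side of KRAS in the pathway. S17N holds tightly to the activator SOS1, whose trapping after EGF can be about double that of the effector BRAF. Probably for this reason, the inactive mutant can arrest more than an oncogenic one. The evidence is limited and inconsistent across laboratories, so track SOS1 and BRAF in your own cells and test whether SOS1 depletion reduces S17N arrests.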